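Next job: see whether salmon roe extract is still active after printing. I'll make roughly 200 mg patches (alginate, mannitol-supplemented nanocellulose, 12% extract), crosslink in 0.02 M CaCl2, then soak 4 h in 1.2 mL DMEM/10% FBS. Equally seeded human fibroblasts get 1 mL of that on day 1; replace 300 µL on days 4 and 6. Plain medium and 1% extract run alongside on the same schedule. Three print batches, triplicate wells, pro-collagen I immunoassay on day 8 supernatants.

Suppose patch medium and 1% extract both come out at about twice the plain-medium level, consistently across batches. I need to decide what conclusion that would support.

Let's put the dose on the board first. A 200 mg patch at 12% holds about 24 mg of extract. Spread through the patch and 1.2 mL of medium, that gives at most roughly 1.7%. Allowing for crosslinking losses and incomplete release in four hours, we could reasonably land near the 1% comparator, so a similar response makes sense.

Now we ask whether the carrier could double pro-collagen by itself, since plain medium doesn't control for it. If the patch carries 0.2 mL of 20 mM calcium, that is 4 µmol, adding roughly 2 to 3 mM to DMEM's 1.8 mM, with alginate binding and exchange shifting the exact figure. This can nudge fibroblast growth and secretion, but a sustained doubling in 10% serum would be surprising. If the mannitol is near isotonic in the ink, we get a few tens of millimolar at most, around the level commonly used as a largely inert osmotic control. Nanocellulose mostly stays in the gel, and dissolved alginate is not a strong collagen stimulus. These could alter the size of the response, but are unlikely to explain it all.

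Next, what does matching the comparator tell us? We have one extract concentration and one accumulated endpoint. If 1% is already near the plateau, a patch could lose considerable activity and still match it. The shared feeding schedule keeps the comparison fair, but we can't turn it into a percentage recovery.

We can reasonably conclude that the patches reproducibly release pro-collagen-stimulating activity, most likely because the extract remains active through printing and crosslinking. We should report about twice the pro-collagen I per well, comparable to 1% extract, without claiming full retention of potency or more synthesis per cell. An extract-free patch would make the attribution direct, and we would expect it to sit near plain medium.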